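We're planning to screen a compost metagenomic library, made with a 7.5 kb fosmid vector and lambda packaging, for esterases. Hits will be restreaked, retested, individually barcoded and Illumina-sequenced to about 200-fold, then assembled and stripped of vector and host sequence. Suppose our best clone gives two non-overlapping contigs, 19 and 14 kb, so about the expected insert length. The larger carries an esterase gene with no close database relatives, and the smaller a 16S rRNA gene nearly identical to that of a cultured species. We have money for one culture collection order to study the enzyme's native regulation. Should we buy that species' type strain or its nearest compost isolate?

Either purchase assumes that the esterase and the 16S gene came from one organism, and that the purchased strain carries the esterase. The contigs total 33 kb, or 40.5 kb with vector, comfortably within the roughly 38 to 52 kb that lambda packages. Two separate fosmids should yield over 60 kb of insert, so a mixed clone is unlikely, particularly after restreaking. Individual barcoding and deep coverage also make stray reads a poor explanation.

However, packaging selects only for total length. Unrelated fragments of 19 and 14 kb ligated together would pass just as well as one continuous piece. Good size selection makes this uncommon, but the expected length cannot exclude it. The assembly break does not decide the matter either. At 200-fold coverage a chance gap is improbable, yet a chimeric junction would normally assemble too. A repeat, or removal of conserved ribosomal sequence as apparent host DNA, could readily split an authentic insert. Common origin is thus plausible but unproven.

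The larger difficulty is the novelty of the enzyme. Many type strains have sequenced genomes, so if this species routinely carried the esterase, a close database match would be expected. Its absence suggests an unsequenced species, a strain-specific gene, or a different donor. Nearly identical 16S genes can occur in organisms differing in a fifth or more of their gene content, and a shared compost habitat does little to guarantee one particular gene. Studying native regulation requires that very locus.

Neither strain should be ordered on this evidence, since there is a considerable risk that both lack the gene. First search their genomes for the esterase and its neighbours, or ask the collection or depositor for a PCR test if no genome exists. Buy whichever demonstrably carries the locus, and keep the money if neither does.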